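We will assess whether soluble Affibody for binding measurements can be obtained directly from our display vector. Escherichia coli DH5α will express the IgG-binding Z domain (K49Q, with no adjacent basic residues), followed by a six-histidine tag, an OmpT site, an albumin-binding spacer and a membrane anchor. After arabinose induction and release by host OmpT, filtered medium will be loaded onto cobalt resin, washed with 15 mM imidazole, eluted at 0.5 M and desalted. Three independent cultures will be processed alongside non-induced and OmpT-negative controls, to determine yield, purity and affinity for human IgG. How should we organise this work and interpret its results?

A misleading result could arise if the eluate contained clipped, inactive Affibody, since neither negative control tests product integrity. OmpT, however, strongly prefers adjacent basic residues, and K49Q removes that pair from a compact, stable domain. The intended cut leaves the histidine tag attached, whereas an internal cut would tend to separate it from the amino-terminal portion. Z also tolerates imidazole and desalting well. Substantial damage is therefore unlikely.

A falsely low yield could instead arise if medium components weakened cobalt capture. This may cost some material but should not alter affinity. Adjusting the load to about pH 7.5–8 and checking the flow-through addresses it.

The work should proceed as planned, with medium, flow-through, wash and eluate compared on a gel suited to small proteins. Induced DH5α should yield a predominant band of roughly 8–10 kDa, with little or none in either control. Intact mass can confirm the cleavage point. After desalting on a matrix suitable for this size, yield should be reported per litre and binding measured by titration over immobilised human IgG. An affinity of roughly tens of nanomolar is expected, and would show that the vector directly supplies soluble Affibody fit for binding measurements.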